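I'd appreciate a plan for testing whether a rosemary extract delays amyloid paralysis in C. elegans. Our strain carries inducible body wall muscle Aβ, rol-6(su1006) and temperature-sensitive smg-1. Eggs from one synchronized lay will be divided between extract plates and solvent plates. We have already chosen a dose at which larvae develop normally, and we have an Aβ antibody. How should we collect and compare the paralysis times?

The Roller marker causes trouble when a strain carrying it is compared with one marked by intestinal GFP. Rollers tend to paralyze later with the same inducible Aβ construct, which can pass for protection. Your two groups come from one batch of eggs of one strain, so they already share the marker. The ordinary comparison of extract with solvent is right, and you need no additional strain.

1. Prepare three plates per treatment, with equal solvent concentrations and the same batch of bacterial food. Code them so that the scorer cannot identify the treatment.
2. Distribute enough eggs to give over 100 worms per treatment, and grow them at 16°C.
3. When both groups reach the third larval stage, transfer all plates to 25°C together. Call this time zero.
4. Begin scoring 12 to 18 hours later, using a pilot to choose a start that precedes the first paralysis. Continue every two hours.
5. Apply one criterion throughout, such as failure to move the body after a gentle prod. Record lost worms separately.
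6. Plot the fraction not paralyzed against time, and read off T50, the time at which each curve crosses one half.
7. Calculate T50(extract) minus T50(solvent) within the run. Perform at least three independent runs, and report the mean difference and its spread.
8. Collect worms from parallel plates about 24 hours after the upshift for an Aβ immunoblot. Add the monomer and oligomer signals over each entire lane, and normalize to loading.

A consistently positive difference means that the extract delays paralysis in this strain. If Aβ is also reduced, lower expression may account for the delay, whereas similar levels argue against that explanation. In either case, report the time difference as measured, with no adjustment for rolling.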